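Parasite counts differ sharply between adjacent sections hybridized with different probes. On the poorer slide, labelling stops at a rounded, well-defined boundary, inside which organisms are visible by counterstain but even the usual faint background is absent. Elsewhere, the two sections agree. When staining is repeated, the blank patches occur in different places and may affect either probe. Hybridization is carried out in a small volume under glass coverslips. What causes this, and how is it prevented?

This is almost certainly caused by air bubbles trapped under the coverslip, which keep the probe solution off the tissue. A bubble gives a rounded, sharp edge and lands somewhere different each run, and the missing background shows that reagent never reached that area.

Use enough hybridization mix to fill the space easily, roughly 20 to 30 µl under a 22 × 22 mm coverslip, and scale up by area. Spin the mix briefly and pipette it without expelling the last bit of air. Drain the slide without letting the section dry, then touch one edge of the coverslip to the drop and lower it slowly with forceps. Inspect every slide against the light. If there is a bubble over the tissue, float the coverslip off and reapply, since pressing it out can damage the section.

Bubbles can also form on heating, so prewarm the mix and look again after any denaturation step. Keep the slides level in a humid chamber, and seal the edges with rubber cement for long incubations. If the problem persists, use adhesive hybridization chambers or raised-edge coverslips, which hold a deeper layer of fluid.

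To confirm the cause, photograph the coverslipped slides at the end of hybridization and compare any bubbles with the eventual blank patches. If patches appear where there were none, watch for liquid beading on the section. That suggests residual wax, which calls for fresh xylene and longer dewaxing. Check too that any later detection reagents cover the whole section without bubbles.

The slides you already have are still usable if the patches are small. Outline each blank area with a margin, exclude the same region from both adjacent sections, and express counts per area actually scored. Define those exclusions by the loss of background, so that truly parasite-free tissue stays in the count, and stain a new section when too much is lost.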